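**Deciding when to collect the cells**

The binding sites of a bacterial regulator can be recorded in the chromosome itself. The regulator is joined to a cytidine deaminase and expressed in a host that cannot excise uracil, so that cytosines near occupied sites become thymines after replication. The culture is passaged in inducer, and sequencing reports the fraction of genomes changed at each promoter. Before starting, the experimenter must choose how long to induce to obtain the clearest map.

Measure the best induction time for each system. Although mutations are inherited, their share of the population can peak early and then shrink across targets, even under continuous induction and gentle passaging. The likely, unconfirmed reason is that less mutated cells outgrow the edited ones. Collect pellets before, at and after 24 hours, Sanger sequence several strong and weak known promoters, and track the most edited base in each. Use the peak sample for genome sequencing. Lacking such a pilot, collect at 24 hours and expect less signal afterwards.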